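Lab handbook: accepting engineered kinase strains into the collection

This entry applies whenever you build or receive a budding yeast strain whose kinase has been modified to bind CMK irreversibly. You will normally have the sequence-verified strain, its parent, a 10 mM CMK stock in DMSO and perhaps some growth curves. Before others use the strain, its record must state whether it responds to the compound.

1. **Run the test on agar containing 10 µM CMK.** Plates can hold growth down for days. Liquid cultures can begin recovering in roughly one division, making a good strain look unresponsive.
2. **Dilute the stock 1:1,000 into cooled YPD agar, and pour 0.1% DMSO controls.** These separate drug effects from solvent effects.
3. **Spot matched threefold dilutions of strain and parent, and allow two to three days at 30°C.** Reach isolated colonies, because their size reveals partial effects.
4. **Judge each strain against itself on DMSO.** The mutations alone may slow growth. Accept the strain if CMK impairs it and spares the parent.
5. **Include a deletion strain for nonessential kinases.** Inhibition should resemble gene loss, which may only shrink colonies.
6. **Blot a substrate before and 15 minutes after adding 20 µM CMK in liquid.** This timing precedes recovery. For longer experiments, try dosing both strains every 20–30 minutes, and blot again.
7. **Record plate and liquid results for each new kinase.** Experience elsewhere is mixed, and yours may behave differently.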